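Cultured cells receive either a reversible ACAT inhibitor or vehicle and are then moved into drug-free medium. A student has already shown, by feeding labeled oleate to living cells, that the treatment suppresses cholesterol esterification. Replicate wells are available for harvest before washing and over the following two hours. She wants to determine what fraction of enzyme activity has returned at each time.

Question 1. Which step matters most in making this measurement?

She must equalize the cholesterol supply by solubilizing the cells in buffer containing 2.5% CHAPS and 1 M KCl, then adding 10 µL lysate to 100 µL mixed micelles. These contain 1.8 mM cholesterol, 11.1 mM phosphatidylcholine and 9.3 mM taurocholate. After five minutes on ice, she incubates with labeled oleoyl-CoA for ten minutes at 37°C. She isolates cholesteryl ester by TLC and divides blank-corrected counts per milligram of protein by the matching vehicle value.

Question 2. Why would her existing assay give the wrong fraction?

Its signal reflects both working enzyme and neighboring cholesterol. That cholesterol rises quickly during the block, so washing triggers esterification above the vehicle rate. Normalizing to protein, total cholesterol or triglyceride labeling leaves this local surplus uncorrected.

Question 3. Won't detergent and dilution erase the inhibition?

They need not, and the effect of K-604 persists through both. Other compounds might dissociate and mimic recovery, so she should first establish that cells lysed without washout show greater inhibition at greater doses.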